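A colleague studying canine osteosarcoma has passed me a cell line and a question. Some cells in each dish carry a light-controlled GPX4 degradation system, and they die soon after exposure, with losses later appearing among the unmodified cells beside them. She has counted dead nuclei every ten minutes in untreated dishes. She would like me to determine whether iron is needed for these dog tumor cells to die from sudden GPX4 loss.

Most people would reach for deferoxamine, then lengthen the preincubation if it failed. I could lose a week that way. It barely crosses membranes, so even with several extra hours it may rescue only the unmodified neighbors. The likely reason is that spread needs surface iron, while directly triggered cells use their own internal supply.

I will therefore use permeable 2,2′-bipyridyl at 100 µM, adding it about an hour before exposure and never washing it out. Comparison dishes get 0.1% DMSO or 100 µM deferoxamine. The supporting evidence is limited and labs disagree, so I need to see this comparison in dog cells myself.

Before the light erases their tag, I will locate the carriers. Carriers and neighbors each get their own death curve. A reduced area under the carriers' curve with bipyridyl would point to iron, whatever deferoxamine does.

Since other metals bind bipyridyl, I will also pretreat dishes with 3 µM ferrostatin-1. My remaining checks are chelator toxicity without light, continued GPX4 degradation with chelator, and phototoxicity with the degron omitted.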